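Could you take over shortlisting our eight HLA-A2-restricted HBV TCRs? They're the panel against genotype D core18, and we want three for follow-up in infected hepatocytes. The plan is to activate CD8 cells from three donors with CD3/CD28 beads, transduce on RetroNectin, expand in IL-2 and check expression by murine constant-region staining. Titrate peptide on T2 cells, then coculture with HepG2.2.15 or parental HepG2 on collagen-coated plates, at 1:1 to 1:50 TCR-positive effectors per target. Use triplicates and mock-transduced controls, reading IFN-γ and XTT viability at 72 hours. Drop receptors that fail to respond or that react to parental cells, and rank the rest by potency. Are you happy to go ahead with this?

Discarding a nonresponsive receptor is fair only if the target displays its epitope. HepG2.2.15 carries genotype D HBV, expresses core and inherits HLA-A*02:01 from HepG2. Core18 varies between genotypes, but here the panel and target match. The peptide must survive proteasomal processing and TAP transport, which T2 loading bypasses, so a receptor that succeeds on T2 yet fails on HepG2.2.15 is probably too insensitive for naturally presented antigen.

Secreted virions and HBeAg are unlikely to act as decoys, because TCRs recognise peptide bound to HLA rather than free protein. Antigen from integrated HBV may differ in abundance from that in infected hepatocytes, but the follow-up addresses this, and the peptide titration identifies receptors likely to cope with less.

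Introduced chains could mispair with endogenous ones, making staining overstate functional receptor. Murine constant regions favour correct pairing, however, and dosing by TCR-positive cells largely corrects for transduction differences. Donor alloreactivity or activity induced by beads and IL-2 should appear in the mock controls. Parental HepG2 exposes receptor-dependent recognition of that line's own peptides, which is a reasonable exclusion at this stage.

The readouts could also blur differences. T cells reduce XTT and could mask some killing at 1:1, but their contribution should be small beside metabolically active hepatoma cells at the lower ratios, where strong receptors separate. Killing may saturate by 72 hours at high ratios, which the titration to 1:50 accommodates. Collagen limits incidental target detachment, and IFN-γ provides a measure of recognition independent of dye reduction.

None of these risks seems likely to distort the choice of three candidates, so go ahead as planned. Confidence is fairly high that the screen will produce a sound shortlist, although closely matched receptors may change order in infected hepatocytes.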